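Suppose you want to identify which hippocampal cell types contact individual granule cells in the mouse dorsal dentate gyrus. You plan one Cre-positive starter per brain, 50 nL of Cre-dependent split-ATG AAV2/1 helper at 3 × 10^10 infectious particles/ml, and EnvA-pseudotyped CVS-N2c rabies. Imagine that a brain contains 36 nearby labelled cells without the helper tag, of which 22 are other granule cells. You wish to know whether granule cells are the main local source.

What would a quick "yes, 61%" get wrong?

It assumes all 36 are inputs. Up to about 20 local cells are labelled even without Cre, and they too lack clear tag staining.

How do you allow for them?

Run a few no-Cre animals with matching virus lots, doses and survival time. Subtract their highest local count from both the granule cell count and the total.

If that count is 18, what follows?

The share becomes 4 of 18, about 22%. The majority disappears, so do not conclude that granule cells are the main source.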